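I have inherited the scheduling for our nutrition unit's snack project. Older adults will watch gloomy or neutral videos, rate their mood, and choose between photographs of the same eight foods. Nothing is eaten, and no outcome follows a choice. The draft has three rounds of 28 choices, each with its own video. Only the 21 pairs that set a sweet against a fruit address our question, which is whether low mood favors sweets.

My instinct is seven per round, but that assumes each video moves choices as much as the first. Later videos could lower the ratings just as well while barely changing what people pick. Averaging over rounds might leave me only half to two thirds of the initial effect.

So round one gets all 21 sweet-versus-fruit pairs, plus enough others to disguise the purpose, and supplies my primary test. The remaining pairs can wait. This fading isn't established for food, so I'll compare the groups' choices in each round when we pilot.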